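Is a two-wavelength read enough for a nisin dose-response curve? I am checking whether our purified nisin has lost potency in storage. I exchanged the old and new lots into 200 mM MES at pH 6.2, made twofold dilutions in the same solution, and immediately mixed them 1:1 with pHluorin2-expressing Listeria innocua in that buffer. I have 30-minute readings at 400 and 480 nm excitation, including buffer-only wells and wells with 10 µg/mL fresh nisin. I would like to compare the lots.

Use the readings you have and calculate R = F400/F480 as usual. That ratio can fail when acidic, lactate-rich culture supernatant dims the protein and removes its excitation peaks. Your samples are purified peptide in assay buffer, so they bring no such acid load and need no adjustment or rereading.

Plot percent intact = 100×(R − Rfull)/(Rbuffer − Rfull) against log concentration, where Rfull comes from the 10 µg/mL fresh nisin wells. Compare the concentrations giving 50%. If the old lot needs reproducibly more, it is less potent against this sensor.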